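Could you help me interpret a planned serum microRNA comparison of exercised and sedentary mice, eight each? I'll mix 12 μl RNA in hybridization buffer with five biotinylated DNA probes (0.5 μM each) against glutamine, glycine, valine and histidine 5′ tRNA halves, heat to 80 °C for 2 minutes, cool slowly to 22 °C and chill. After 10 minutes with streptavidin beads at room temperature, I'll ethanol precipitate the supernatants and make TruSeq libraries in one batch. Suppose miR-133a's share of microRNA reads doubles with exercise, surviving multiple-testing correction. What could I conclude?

This depletion depends on long, well-matched duplexes. Each probe pairs with its tRNA half during cooling, the beads remove the hybrids, and more of your sequencing goes to the microRNAs left behind. Because you express miR-133a as a share of microRNA reads, removing tRNA does not itself change the denominator.

Could the probes also pull out microRNAs? At room temperature, a microRNA with a substantial chance match might be partly lost. To create your result, though, that loss would have to differ between exercised and sedentary mice. Both get the same probes, at roughly 6 pmol each, a large excess over the targets expected in a small serum extract. Even if exercise changes tRNA half levels, the free probe concentration will barely move. Any susceptible microRNA should therefore lose about the same fraction in every sample, which largely cancels in the fold change.

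You could conclude that exercise roughly doubled miR-133a's relative abundance among serum microRNAs at the time you sampled. Eight mice per group, one library batch and significance after correction give that reasonable support, and it makes biological sense for a muscle-enriched microRNA. Report it as an approximately twofold rise in its share of serum microRNA, with the confidence interval and the time between exercise and bleeding.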